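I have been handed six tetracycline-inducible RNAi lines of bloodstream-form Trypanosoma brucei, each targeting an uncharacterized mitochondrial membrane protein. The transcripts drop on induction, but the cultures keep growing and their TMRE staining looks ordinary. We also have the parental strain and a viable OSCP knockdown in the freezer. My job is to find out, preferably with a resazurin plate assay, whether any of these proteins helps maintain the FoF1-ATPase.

Normal growth and staining settle little, because this enzyme has so much spare capacity. Oligomycin is tempting, but even heavy depletion may only halve its EC50, and I would lose milder defects in the scatter.

I will restrict the enzyme's ATP supply by blocking the ADP/ATP carrier with carboxyatractyloside. Strong knockdowns can become tenfold or more sensitive. That expectation rests on little evidence, so I will pilot both drugs on OSCP and parental cells, with and without tetracycline, and compare each shift with its replicate scatter. Doses may reach millimolar levels, so I must check solubility and cost.

After about four days of induction, I will put induced and uninduced cells on one plate, with ten threefold-spaced doses and separate drug-free controls. My score is EC50(uninduced)/EC50(induced), and variation in parental log ratios sets the cutoff.

A carrier or ATP supply defect could also score. Each hit therefore needs blue native immunoblots, a carrier blot and a safranin O test of ATP-driven polarization in permeabilized cells.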